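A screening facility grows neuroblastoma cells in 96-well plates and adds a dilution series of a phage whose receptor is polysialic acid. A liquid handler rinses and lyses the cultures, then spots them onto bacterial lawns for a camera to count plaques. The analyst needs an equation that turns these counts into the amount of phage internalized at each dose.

A plaque looks the same whether its founding phage was on a cell or inside it. Let I be infectious internal phage, S the original surface load, and f the fraction of that load still present and infectious after rinsing. A lysed well yields L = I + fS. An identically handled well whose cells are harvested intact yields approximately U = fS. Hence I = L − U.

This difference is dependable only when U is much smaller than L, so reducing f is the main task. If S were 100 times I, even f = 0.01 would make L double the true value.

Harsh treatments reduce f poorly, since acid can hurt cells before removal is complete and capsids resist proteases. Excess dissolved receptor instead occupies binding sites as they come free, preventing reattachment.

Program three five-minute incubations in fresh medium with 1 mg/mL polysialic acid at 37 °C, then five PBS washes. Measure L and U at each dose. This format needs its own validation, so verify that wells loaded at 4 °C fall to background.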